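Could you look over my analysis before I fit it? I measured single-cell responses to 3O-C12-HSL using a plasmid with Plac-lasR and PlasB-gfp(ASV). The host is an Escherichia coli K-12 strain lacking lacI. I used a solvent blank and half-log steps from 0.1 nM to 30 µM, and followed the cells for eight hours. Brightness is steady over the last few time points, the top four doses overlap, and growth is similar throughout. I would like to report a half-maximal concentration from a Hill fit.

Curves like yours arise when LasR binds the added signal and activates the lasB promoter, and GFP accumulates until degradation and dilution balance its production. That chain can break in Pseudomonas aeruginosa lacking chromosomal lasR, where Plac-lasR sometimes provides no detectable receptor activity. Reports differ between labs, so each pairing of host and plasmid needs checking against solvent. Your host is E. coli, in which the lac promoter works, and your graded response already supplies that check.

Go ahead with the fit. Subtract the solvent value from mean intensity at one late time point, then fit R(c) = Rmax·c^n/(K^n + c^n), where c is concentration, K is the half-maximal concentration and n describes steepness. Fit independent cultures separately to estimate uncertainty, and inspect the residuals.

Slow GFP turnover would matter if you had scored cells while they were still brightening, and stopping at 1 µM might have left the maximum unknown. Your readings level off in both time and dose. Report K along with the host, medium, temperature and endpoint.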